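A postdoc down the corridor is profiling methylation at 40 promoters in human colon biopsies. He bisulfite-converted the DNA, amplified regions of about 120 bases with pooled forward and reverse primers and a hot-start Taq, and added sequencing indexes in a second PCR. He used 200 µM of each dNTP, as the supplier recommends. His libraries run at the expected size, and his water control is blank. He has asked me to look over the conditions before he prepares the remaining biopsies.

Keep the dNTPs at 200 µM and proceed. Extra nucleotide can reduce insert yield when Stoffel fragment and Ampligase fill and close inversion probes on converted DNA, where correct circles compete with empty and chimeric ones. Starting at 5–50 nM makes sense there, although labs disagree and anyone using that chemistry should check by titration. He is amplifying with ordinary primer pairs, so no circles form, and nanomolar dNTPs would starve his exponential reaction. His setup is sound. He should confirm conversion and coverage of each amplicon in the reads as usual.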